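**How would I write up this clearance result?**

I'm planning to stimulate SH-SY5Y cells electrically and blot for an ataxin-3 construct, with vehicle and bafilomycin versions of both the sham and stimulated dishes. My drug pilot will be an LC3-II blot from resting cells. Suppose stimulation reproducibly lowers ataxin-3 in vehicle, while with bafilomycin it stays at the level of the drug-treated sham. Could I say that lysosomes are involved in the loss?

Compare the stimulation-induced loss in vehicle with the loss in bafilomycin. In the outcome you describe, the drug abolishes it, so yes, you can conclude that lysosomes are involved.

There is a known difficulty with this kind of experiment. Stimulation can lower LC3-II in bafilomycin-treated SH-SY5Y cells to about vehicle level, so a resting pilot can give false confidence in the block. That matters when the protein keeps disappearing despite the drug and someone wants to rule out autophagy. They cannot tell a different clearance route from a block that has failed.

Your protein would stop disappearing. Whether the LC3-II effect comes from a weaker block, loss of active drug or fewer autophagosomes, the drug would still have prevented the very loss you are studying. The ordinary interpretation holds, and you can proceed in the ordinary way.

1. Run your pilot to confirm that the bafilomycin stock raises LC3-II.
2. Prepare your four groups with matched solvent, handling and harvest times, and check that the cells remain healthy.
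3. Quantify ataxin-3 within the linear range of the blot and normalize for loading.
4. For vehicle, express the stimulated value relative to the vehicle sham. For bafilomycin, express it relative to the bafilomycin sham. This allows for any effect of the drug on baseline ataxin-3.
5. Compare those two changes directly across independent experiments, and show the individual values with their uncertainty.

You do not need to search for a new dose or a replacement inhibitor to support this reading. If the loss appears in vehicle and is gone with the drug, write that stimulation lowers ataxin-3 through a bafilomycin-sensitive process, supporting lysosomal involvement.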